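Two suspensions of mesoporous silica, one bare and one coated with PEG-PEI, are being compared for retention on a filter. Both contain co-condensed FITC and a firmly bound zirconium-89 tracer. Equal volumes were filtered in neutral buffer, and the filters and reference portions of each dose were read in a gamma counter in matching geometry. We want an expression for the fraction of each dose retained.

Gamma counts arise from nuclear decay, so the background-subtracted rate, corrected to a common time, is C = e × a × m. Here e is counts per decay, a is activity per silica mass, and m is silica mass. A filter and its reference share e and a, which cancel. Thus, fraction retained = C(filter)/C(dose), with the reference scaled to the whole dose.

PEG-PEI can distort such comparisons when the signal is fluorescein emission, which it dims. It cannot alter nuclear decay, so these count ratios can be used directly.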